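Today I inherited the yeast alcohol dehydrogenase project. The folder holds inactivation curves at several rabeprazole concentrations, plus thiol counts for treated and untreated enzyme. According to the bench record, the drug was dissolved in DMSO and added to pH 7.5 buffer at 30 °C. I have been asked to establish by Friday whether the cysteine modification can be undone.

My instinct is to write "disulfide, removable with DTT", but that borrows stomach chemistry, and I see no acid step in this record. Unacidified drugs of this class can form adducts that DTT leaves intact. The likely route is cysteine attacking benzimidazole C2 to make a carbon-sulfur bond.

So I need to look for actual recovery. I'll take aliquots with about 75%, 50% and 20% activity left, add 5 mM DTT, and keep a DTT-free reaction running. I must compare each aliquot with its own activity at addition, because simply quenching free drug would make it outperform that control. The earliest aliquot will help separate stable adducts from gradually accumulating damage.

I also need Ellman's counts in SDS before and after 15 minutes of reduction. I'll spin, desalt and remeasure protein first, since precipitation and leftover DTT would distort them.

If neither activity nor thiols return, I'll report resistance to DTT, then try reducing denatured protein in case a disulfide is buried. The C2 linkage has little direct support, so I'll label it a proposal.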